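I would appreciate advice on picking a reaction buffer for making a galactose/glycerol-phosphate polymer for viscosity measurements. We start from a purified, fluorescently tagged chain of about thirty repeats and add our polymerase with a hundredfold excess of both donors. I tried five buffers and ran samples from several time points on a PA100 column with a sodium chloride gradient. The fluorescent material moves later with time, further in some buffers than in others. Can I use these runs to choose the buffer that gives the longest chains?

Yes, you can rank the buffers from those runs. Retention becomes misleading for this polymer when the chains are short. There, the earlier shift from galactose can cancel the later shift from glycerol-phosphate, leaving several repeats hidden at the acceptor's position, and a 25% polyacrylamide gel is needed to see them. Your starting chain already has about thirty repeats. You are working with long chains, for which later elution does indicate greater length.

I would analyze them as follows.

1. Overlay each trace with a no-enzyme sample in the same buffer. This marks the starting distribution and shows whether the buffer itself affects retention.
2. Use the fluorescence channel, so that you follow chains grown from your tagged material. These enzymes can also start untagged chains, which consume donor, so keep the enzyme low and equal across reactions.
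3. Confirm that the products elute within the gradient. Anything pushed off in the final wash cannot be ranked, and calls for a gradient that reaches higher salt.
4. Subtract the baseline and find the time by which half of the tagged polymer's area has eluted. Record this median along with the width of the distribution.
5. Compare medians at matched reaction times. The buffer with the latest median at your intended harvest time gives the longest typical chain. Check that total fluorescent areas are similar, because precipitation or poor recovery could distort the comparison.
6. Repeat the best two conditions, injecting the starting material between them, to make sure that their difference exceeds preparation error and column drift.

Retention is not simply proportional to length, so you would need standards of known size to quote repeat numbers. Choosing a buffer requires only the order of elution, and your present method supplies that without a gel.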